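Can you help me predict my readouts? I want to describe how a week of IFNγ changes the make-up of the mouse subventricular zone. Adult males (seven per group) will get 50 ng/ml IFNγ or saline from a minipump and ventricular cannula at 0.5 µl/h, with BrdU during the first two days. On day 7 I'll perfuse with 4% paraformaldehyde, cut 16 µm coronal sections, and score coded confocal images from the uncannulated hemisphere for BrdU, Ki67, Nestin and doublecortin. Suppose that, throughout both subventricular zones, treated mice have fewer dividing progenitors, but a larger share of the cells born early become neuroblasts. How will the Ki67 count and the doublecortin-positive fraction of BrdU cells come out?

The two readouts measure different things. Ki67 counts cells in cycle on day 7, whereas BrdU marks cells that synthesised DNA during the first two days, and doublecortin shows which of those cells or their descendants have become neuroblasts. A smaller dividing population is therefore compatible with a larger neuronal share.

One concern is that surgery and infusion provoke reactive astrocytes and microglia, which could add Ki67, BrdU or Nestin signal unrelated to the progenitors. To reverse the result, these cells would have to be numerous enough in treated animals to replace the missing dividing progenitors or substantially dilute the labelled neuroblasts. That is unlikely here. Saline controls receive the same cannula and flow, scoring is on the side away from the wound, and the total dose is only about 4 ng over the week. Any glial response to IFNγ itself is part of the treatment's effect. It would matter for a claim that IFNγ acts directly on progenitors, but it does not undermine a description of how the tissue changes.

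A second concern is that neuroblasts migrate towards the olfactory bulb during the five-day chase, while repeated division dilutes BrdU. The measured fraction consequently describes the labelled cells that remain detectable in the zone. Erasing the expected increase would require substantially greater loss of labelled neuroblasts, or retention of other labelled cells, in treated mice. Nothing given suggests a difference that large, and labelled neuroblasts should still be present in both groups at this interval.

Under the stated supposition, the Ki67 count will be lower with IFNγ than with saline, and the doublecortin-positive fraction of BrdU cells will be higher. The uncannulated hemisphere should show both changes because the effect extends through both zones. The absolute number of double-positive cells need not rise, since the larger share may come from a smaller labelled pool.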